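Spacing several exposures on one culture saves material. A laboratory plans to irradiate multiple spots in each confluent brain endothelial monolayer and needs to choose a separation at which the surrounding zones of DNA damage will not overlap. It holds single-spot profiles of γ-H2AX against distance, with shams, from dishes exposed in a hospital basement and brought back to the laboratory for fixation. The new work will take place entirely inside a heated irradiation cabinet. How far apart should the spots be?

Remeasure the single-spot profile in motionless dishes before choosing a spacing. The existing cultures travelled while they were signalling, so their profiles probably understate distant damage, and spots placed accordingly could be too close.

It may seem that agitation would spread the signal and make the old estimate generous. Yet cells appear to renew the signal as they hand it on, so diffusion distance does not limit its reach. Mixing likely weakens this process by sweeping messengers into the bulk medium. Sham subtraction cannot restore the loss, because shams never generate the radiation-induced signal.

1. Expose single spots in the heated cabinet, and leave dishes and medium undisturbed until fixation. Include matched shams.
2. Mark each boundary at two thirds of peak intensity on radiosensitive film under the dish. Establish that cells do not respond to a dose at the film's detection limit.
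3. For each distance bin, obtain the excess as 100 × positive nuclei / total nuclei, less the sham percentage. Validate the calls against high-magnification foci measurements.
4. Cover the intended doses and fixation times. Damage may build for several hours, and a lower dose need not give a smaller response.
5. Choose an acceptable absolute excess in advance. Find the distance R from the boundary beyond which the excess, allowing for uncertainty, stays below it in every condition.
6. For spots of radius a, begin with a centre-to-centre spacing greater than 2(a + R). Check the midpoint between a pair of spots, since their signals may combine.

The transport effect has little evidence behind it and may differ at later times, so the old profiles cannot simply be scaled up. To learn their bias, repeat the journey alongside stationary cultures, matching fixation times and giving each group shams. Subtract the transported excess from the stationary excess within a predefined band.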